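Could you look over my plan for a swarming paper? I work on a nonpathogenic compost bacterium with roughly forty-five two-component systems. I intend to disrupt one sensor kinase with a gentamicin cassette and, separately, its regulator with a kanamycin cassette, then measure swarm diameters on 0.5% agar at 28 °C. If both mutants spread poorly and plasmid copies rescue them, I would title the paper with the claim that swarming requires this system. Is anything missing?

Two matching mutants plus rescue is the customary argument, but it never tests a cell known to lack the whole system. Each knockout can leave an unpartnered protein, and complementation corrects that while restoring the missing function. With BprRS in Burkholderia, either cassette mutant swarms poorly, yet the double swarms vigorously, for reasons that remain unsettled. Your pair may differ, so find out directly.

Combine your two disruptions and keep two independent isolates. Decide what reduction in diameter would matter, then plate them with both singles and the parent, measuring while every swarm still has room to expand. Conflicting or intermediate results call for more replicates and a check for secondary mutations. Complement any defective strain, keeping selection on and including empty vector.

Let the double choose your title. If it spreads poorly and both genes restore it, keep your claim. If it matches the parent, with a confidence interval that rules out your chosen reduction, write that each disruption impairs swarming but the system is dispensable under these conditions.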